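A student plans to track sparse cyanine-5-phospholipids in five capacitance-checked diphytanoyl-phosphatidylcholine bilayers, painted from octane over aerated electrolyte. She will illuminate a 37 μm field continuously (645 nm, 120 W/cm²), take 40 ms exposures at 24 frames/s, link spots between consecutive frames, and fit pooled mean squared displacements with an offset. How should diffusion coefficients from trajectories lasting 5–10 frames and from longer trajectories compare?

These bilayers are a single fluid phase, so every labelled lipid should have essentially the same mobility. Trajectory length mainly reflects when a dye bleaches or leaves the field. At roughly 10 μm²/s, a lipid moves about 1.3 μm per frame and 4 μm in ten frames, so a 37 μm field imposes little selection on step size.

Cyanine-5 can also blink, splitting one trajectory into several. To separate the two groups, blinking would have to favour faster or slower molecules, but dark states arise independently of the lipid's Brownian steps. Because she links only consecutive frames, a disappearance simply ends a track, and sparse labelling makes false links rare. Each fragment therefore samples the same motion as an unbroken track.

Both groups also share the same localisation error and motion blur, which the fitted offset absorbs. Short tracks give noisier individual estimates, but pooling reduces that scatter.

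The 5–10-frame trajectories and the longer ones should give the same diffusion coefficient within experimental uncertainty.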